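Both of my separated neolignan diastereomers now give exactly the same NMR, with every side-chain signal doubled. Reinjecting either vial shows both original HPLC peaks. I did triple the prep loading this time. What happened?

Most likely they separated and then epimerized during workup or storage. Overloading normally leaves the early fraction richer in the first isomer and the late fraction richer in the second. Identical ratios suggest that both reached the same equilibrium.

1. Acid and heat during concentration are the leading suspects, especially if your eluent contains TFA or formic acid. A benzylic alcohol or ether with a para oxygen substituent can ionize and lose its configuration, and a bigger batch may have spent longer in the bath. Omit the acid if possible, or collect into cold phosphate buffer near pH 6 to 7. Remove the organic solvent below 30 °C, desalt on a C18 cartridge and freeze-dry. Avoid excess base, which can also scramble free phenols through a quinone methide.

2. Acidic CDCl3 could do the same, if the material you reinjected had been in the NMR tubes. Switch to acetone-d6 or CD3CN.

3. Overloading remains possible if the peaks merged badly, or a large injection of strong solvent smeared both across your cuts. Compare the prep trace with an earlier one. The fix is your original loading, dissolved in something close to the starting eluent, with repeated injections for throughput.

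To tell these apart, make one injection at the old loading and reinject each peak center immediately. Then keep one portion cold and neutral, put another through your previous evaporation, and reinject both before and after exposure to the NMR solvent. The step where the second peak appears is your culprit. If everything stays pure, test fresh cuts at triple loading, where an immediate mixture would confirm overload.

Your material should be recoverable, so pool both vials and separate them again once you know the cause, then store them dry at -20 °C. If they interconvert even when cold and neutral, acetylate any free hydroxyls before separating for characterization, or report the mixture with its ratio.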